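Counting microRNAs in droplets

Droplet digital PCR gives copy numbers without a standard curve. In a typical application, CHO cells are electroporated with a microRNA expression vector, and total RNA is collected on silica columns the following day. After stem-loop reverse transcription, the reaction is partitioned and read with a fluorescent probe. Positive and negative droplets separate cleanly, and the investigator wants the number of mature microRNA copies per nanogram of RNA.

Partitioning counts amplifiable molecules regardless of their origin. Vector DNA passes through total RNA columns, and its precursor sequence can generate product that the probe recognizes. Most of this product depends on reverse transcription, probably because the enzyme also copies DNA. Neither sharp droplet clusters nor an empty no-RT well therefore proves that the counts represent RNA.

The remedy comes before reverse transcription. Digest 5 µg RNA for one hour at 37°C in 20 µL of 1× buffer containing 4 units of RNase-free DNase I and 40 units of RNase inhibitor. Bring EDTA to 5 mM, heat for 10 minutes at 75°C, and cool on ice. Handle a second aliquot identically without DNase. Requantify both and reverse transcribe 10 ng of each.

For each aliquot, divide target copies by reference copies. The mock ratio divided by the digested ratio estimates the inflation, and a value within replicate error of one suggests little interference. Existing evidence comes from a few qPCR assays, so also run pure vector with and without digestion. Calculate copies per nanogram from the digested material.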